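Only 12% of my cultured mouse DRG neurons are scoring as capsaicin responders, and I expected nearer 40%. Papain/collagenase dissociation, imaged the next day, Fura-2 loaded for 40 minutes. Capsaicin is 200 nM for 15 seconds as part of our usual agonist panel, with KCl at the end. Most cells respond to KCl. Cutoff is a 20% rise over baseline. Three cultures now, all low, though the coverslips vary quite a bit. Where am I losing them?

My best bet is that 200 nM for 15 seconds is recruiting only your most sensitive neurons. That dose is submaximal, and with perfusion dead space the cells may never see all of it. Small differences in flow or bath depth would also explain the coverslip variation.

On the next culture, apply your usual pulse first, wash for five minutes, then give 1 µM for 30 to 60 seconds, followed by KCl. Dilute capsaicin that day from a fresh stock, since it sticks to plastic and tubing, and check arrival time with dye. If the stronger pulse gets you near 40%, you have your answer. Run the normal panel on a sister coverslip with the same solutions. If 200 nM works better when given first, earlier agonists are desensitizing the cells or leaving calcium elevated, so lengthen the washes or give capsaicin its own coverslips.

If even 1 µM gives a low count, look at which neurons you have. TRPV1 is mostly in small cells, and a good KCl response won't tell you whether those are missing. Plot the diameters of your KCl responders, which should include plenty below 25 µm. If they are scarce, check that your ROI selection isn't rejecting them as glia and that they aren't leaving with the supernatant during settling or gradient steps. If they are present but unresponsive, shorten the papain digestion, triturate gently, and try 25 to 50 ng/mL NGF overnight. NGF sensitizes TRPV1, so keep it consistent and check whether your 40% benchmark used it.

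You can check the scoring today from existing traces. Use background-subtracted 340/380 ratios, take the baseline immediately before capsaicin, allow for late peaks, and count only KCl or capsaicin responsive neurons in the denominator. Many clear, time-locked rises of 10 to 20% would point to weak stimulation, and I'd strengthen the pulse before lowering the cutoff.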